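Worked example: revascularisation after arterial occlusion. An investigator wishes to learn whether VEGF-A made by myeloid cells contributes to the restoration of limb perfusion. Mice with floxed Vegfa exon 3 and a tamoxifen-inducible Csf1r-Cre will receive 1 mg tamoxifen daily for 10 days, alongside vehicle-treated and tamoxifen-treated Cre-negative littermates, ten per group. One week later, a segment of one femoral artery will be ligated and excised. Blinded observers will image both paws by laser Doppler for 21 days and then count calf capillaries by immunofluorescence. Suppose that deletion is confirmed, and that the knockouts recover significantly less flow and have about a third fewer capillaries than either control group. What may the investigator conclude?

The knockouts differ from their littermates in having lost functional Vegfa from Csf1r-expressing cells, chiefly monocytes and macrophages. Deletion was induced in adulthood, so the limb vessels developed normally beforehand.

Tamoxifen deserves a thought, because it acts on oestrogen receptors, can affect vascular repair and may not have cleared completely within a week. To explain the result, however, it would have to impair recovery in mice that keep their Vegfa. The tamoxifen-treated Cre-negative mice had the same doses and washout, yet recovered better than the knockouts, so the drug does not account for the gap.

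Imaging both paws lets each mouse serve as its own reference for temperature and anaesthetic depth, and blinding guards against biased scoring. The capillary counts add separate, structural evidence that agrees with the flow measurements.

The investigator may conclude that myeloid-derived VEGF-A contributes to restoring perfusion and to capillary supply in the ischaemic calf, and that other sources of VEGF-A do not fully compensate for its loss over these 21 days.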